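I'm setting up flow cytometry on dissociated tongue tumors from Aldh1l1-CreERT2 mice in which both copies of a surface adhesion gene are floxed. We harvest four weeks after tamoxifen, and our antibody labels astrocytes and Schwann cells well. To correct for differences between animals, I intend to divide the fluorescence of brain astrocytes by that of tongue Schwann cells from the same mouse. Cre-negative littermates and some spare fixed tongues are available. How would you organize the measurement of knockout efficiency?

Drop that ratio, because its denominator is likely to fall too. Aldh1l1 is present in S100-positive Schwann cells of tumor-bearing tongue, and this driver can reduce a floxed protein in tongue nerves. Equal proportional losses in both populations would make a successful knockout look like a failure.

1. Stain your spare tongues for Aldh1l1 together with S100. If you can obtain reporter-carrying mice, also score the percentage of SOX10-positive nerve cells labeled after your tamoxifen schedule. Endogenous Aldh1l1 alone does not prove that the transgene is active.

2. Find out which other cells carry your protein. Endothelial cells and adherent axonal debris could contribute signal that survives glial deletion.

3. Gate live, single Schwann cells with independent markers. Gating on the adhesion protein would discard the cells that have lost it.

4. Give the Cre-negative littermates the same tamoxifen and process both genotypes together. Subtract background, obtain one mean per mouse for each cell population, and compare genotypes separately for astrocytes and Schwann cells.

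5. Allow for incomplete loss. The remaining fraction is roughly 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell share of signal, r is the fraction losing both alleles, t is time since deletion, and h is protein half-life. A clean gate brings f near one, but a very stable protein could still persist at four weeks.

6. If Schwann cell fluorescence is unchanged, verify induction in brain and run PCR for the deleted allele on sorted Schwann cells before calling them spared.

7. For any phenotype, consider astrocytes, ganglionic glia, Schwann cells and other expressing tissues such as liver. Separating them takes another driver or a local manipulation.

The expected decrease rests on tissue staining for just one floxed protein, so your own measurements must establish its magnitude.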